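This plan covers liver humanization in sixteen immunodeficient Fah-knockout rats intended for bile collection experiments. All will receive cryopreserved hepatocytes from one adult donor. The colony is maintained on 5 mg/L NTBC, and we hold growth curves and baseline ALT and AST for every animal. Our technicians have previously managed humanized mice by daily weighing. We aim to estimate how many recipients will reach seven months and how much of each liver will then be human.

**Exposure.** Injury periods will be fixed beforehand, because rats deteriorate much faster than mice and weight can miss serious damage. Recipients will get intraperitoneal retrorsine (30 mg/kg) fourteen days before receiving 2.5 million cells intraportally. Seven days before infusion, they will enter a repeating cycle of 0.2 mg/L NTBC for 7 days and 5 mg/L for 4.

**Verification.** Support for this regimen is sparse and cannot separate its components. An untransplanted pilot will first confirm substantial enzyme elevation with acceptable survival and fibrosis across several cycles.

**Deviations.** Every late return to 5 mg/L will count as a major deviation, however healthy the rat appears, since phases just two days longer can be fatal to around half. Early rescue for weight loss or clinical signs is permitted and will be logged.

**Outcomes.** Kaplan–Meier survival will include all recipients, counting humane endpoints as events. We will plot monthly human albumin individually, retaining poor engrafters, and quantify human-marker staining across whole sections from three lobes. Planning will assume roughly 30% repopulation in successful grafts.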